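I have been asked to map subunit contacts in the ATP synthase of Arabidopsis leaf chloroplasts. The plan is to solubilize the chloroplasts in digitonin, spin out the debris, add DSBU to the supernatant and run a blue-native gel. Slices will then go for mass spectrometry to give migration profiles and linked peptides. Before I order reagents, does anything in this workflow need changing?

Seeing DSBU and digitonin together makes me check the order of the steps. When Arabidopsis chloroplasts are cross-linked before extraction, digitonin brings out less protein with each increase in dose. If I were working in that order and wanted very large assemblies, I would use about 1 mM DSBU, extract with 1% SDS and quote only apparent masses.

Here, though, the DSBU goes into the supernatant. The digitonin has already done its work by then, and the complexes are in solution before any links form. Cross-linking at that stage does not cause the signal loss. SDS would therefore have nothing to rescue, and it would strip away subunits that had escaped cross-linking and make gel positions harder to interpret.

I only need my ordinary checks, which are that the known ATP synthase subunits peak in the same slices and that those slices yield linked peptides. I will order the digitonin, cross-link the cleared extract and run the blue-native gel as planned.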